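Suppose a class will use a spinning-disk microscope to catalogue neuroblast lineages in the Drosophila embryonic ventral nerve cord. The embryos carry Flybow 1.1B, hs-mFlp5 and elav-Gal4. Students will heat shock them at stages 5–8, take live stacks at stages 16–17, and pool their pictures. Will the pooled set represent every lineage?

What will be missing? Six late-delaminating lineages (NB2-4, NB3-3, NB4-3, NB4-4, NB5-4, NB6-4) will be too scarce, and early neuroblasts' clones will usually lack their first-born cells.

Why? Recombination probably follows delamination, although a delayed flipase window favoring dividing cells could also explain it.

What should the class change? Add a separate batch, aged 6 hours at 25°C after a one-hour collection, and shock it at stage 11 for 28 minutes at 37°C. This supplies the six lineages without restoring first-born cells. Image both batches.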